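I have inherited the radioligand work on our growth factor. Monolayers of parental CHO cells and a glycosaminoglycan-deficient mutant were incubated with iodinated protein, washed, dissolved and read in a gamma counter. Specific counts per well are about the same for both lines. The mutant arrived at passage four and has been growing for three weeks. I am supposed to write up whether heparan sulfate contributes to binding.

The counter pools every cell, so I cannot tell whether my mutant is still deficient. Heparan sulfate producers can overrun even a young stock within weeks. If they make up a fraction f, I see only (1 − f) of the true difference. I will repeat the assay while staining sister wells of both lines with 10E4 for flow cytometry, including viability dye and a secondary-only control. If the mutant shows a positive subpopulation, I will subclone at 0.5–1 cell per well and retest a verified negative clone. Meanwhile, my write-up says inconclusive.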